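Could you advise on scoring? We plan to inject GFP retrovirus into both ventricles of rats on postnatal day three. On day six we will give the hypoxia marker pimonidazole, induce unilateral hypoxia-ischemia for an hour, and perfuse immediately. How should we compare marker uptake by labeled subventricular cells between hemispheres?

Weak GFP is the usual worry, but three days is enough for expression. More interesting is that your natural denominator, the labeled population, lies inside the tissue being injured. When a treatment shrinks a reference, ratios rise by themselves, as when a kinase inhibitor lowers its target's abundance and the phosphorylated share grows without added phosphorylation.

For that to happen, the injury needs an opportunity to change the total. It has one when virus is given two days afterward: fewer cells are labeled on the injured side, probably because dividing progenitors have died. Your cells, however, are labeled before the insult and fixed before there is time for appreciable clearance or regrowth.

Ordinary percentages will therefore do. Inject equal doses, sample matched sections, divide double-positive cells by all GFP-positive cells on each side, and compare the hemispheres within each pup.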